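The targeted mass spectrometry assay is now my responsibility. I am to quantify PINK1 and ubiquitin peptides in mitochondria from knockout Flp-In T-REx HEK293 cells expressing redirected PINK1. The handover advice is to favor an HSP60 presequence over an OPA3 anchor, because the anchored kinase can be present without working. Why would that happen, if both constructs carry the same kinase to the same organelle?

Reaching the organelle isn't enough, because PINK1 has to engage the TOM import complex to activate. Disrupting either the helix beginning at Ile111 or the C-terminal extension costs it both TOM association and activity. Why the anchor fails is unsettled: it may bypass TOM, or it may distort that helix or point the kinase the wrong way.

In these cells, the anchored protein piles up and leaves ubiquitin without detectable phosphorylation, even after uncoupling. Counting PINK1 peptides would mislead me just as a blot would. The HSP60 design works under either explanation, so I'll put its residues 1–27 ahead of PINK1 111–581, preserving the whole helix.

Not every lab gets the same answer with OPA3, so my first run will include both fusions, wild type and inactive D384A, each with and without 10 µM CCCP for 3 hours. I'd accept the anchor if it still generated phospho-ubiquitin when titrated to depolarized wild-type levels. I expect plenty of its peptides and only background phosphorylation. On that result, I'll proceed with the HSP60 fusion and quantify activity from ubiquitin's Ser65 phosphopeptide.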